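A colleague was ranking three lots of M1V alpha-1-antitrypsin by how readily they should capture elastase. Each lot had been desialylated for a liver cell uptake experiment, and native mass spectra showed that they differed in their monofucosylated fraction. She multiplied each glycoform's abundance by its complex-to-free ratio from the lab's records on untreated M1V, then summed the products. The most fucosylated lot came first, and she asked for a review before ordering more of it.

The ranking credits fucose with an advantage these lots have lost. Core fucose appears to favor elastase complexes through the glycan's sialylated ends, so after neuraminidase it remains attached without helping. Recalculate with one shared ratio for matching mono- and non-fucosylated forms, taken from desialylated M1V. Fucose content alone then cannot justify the order.

Verify this by assaying treated and untreated portions at one substoichiometric elastase dose, at least three times independently. The paired ratios should agree only after treatment. Any cleanup digestion can change function, so each protein and variant needs this comparison.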